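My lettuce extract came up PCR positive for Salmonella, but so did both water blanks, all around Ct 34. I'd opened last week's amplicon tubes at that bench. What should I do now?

Treat the run as invalid and repeat it. Amplicon carryover is much the likeliest cause, and the lettuce can't yet be called positive or negative.

- Discard opened water, primer, probe and master mix aliquots.
- Clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse. Ethanol won't destroy DNA.
- Set up elsewhere with fresh reagents, a clean coat, different pipettes and filter tips. Run six blanks first, and replace the stocks if any amplify.
- Once those are clean, re-extract the retained enrichment alongside an extraction blank, since the original extract may be contaminated too. Culture it as well, because amplicons can't affect that result.

In future, keep amplified tubes closed or open them in another room. A dUTP/UNG mix helps, but only against products made with dUTP.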